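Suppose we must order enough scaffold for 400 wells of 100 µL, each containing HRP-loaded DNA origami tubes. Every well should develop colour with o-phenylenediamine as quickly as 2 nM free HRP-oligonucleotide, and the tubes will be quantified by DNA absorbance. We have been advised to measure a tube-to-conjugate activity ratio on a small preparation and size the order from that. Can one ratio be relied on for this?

Yes. It gives the concentration that matches your reference rate, for that preparation in that buffer and substrate.

Where blank-corrected initial rate is proportional to concentration, free conjugate at concentration E gives v = kE. DNA absorbance reports the total tube concentration T, including empties. If tubes average n active enzymes, each with rate coefficient k′, they give v = nk′T.

Dividing rate per mole of tubes by rate per mole of conjugate yields r = nk′/k. Equal rates therefore require T = E/r. Both loading and enzyme speed are inside r, so you need not separate them.

Ordering for equal concentrations assumes r = 1. Yet open tubes can deliver about a fifth of the free rate, and well-loaded closed cages roughly ten times it. Labs differ for unknown reasons, so use your own measurement.

Assay 0.2–80 nM tubes alongside 2 nM conjugate, matching pH, salts and solvent, and calculate r from the proportional range. Your 40 mL requires 80/r pmol of tubes. Divide that by your fractional recovery from scaffold, add enough for repeats, and order that amount.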